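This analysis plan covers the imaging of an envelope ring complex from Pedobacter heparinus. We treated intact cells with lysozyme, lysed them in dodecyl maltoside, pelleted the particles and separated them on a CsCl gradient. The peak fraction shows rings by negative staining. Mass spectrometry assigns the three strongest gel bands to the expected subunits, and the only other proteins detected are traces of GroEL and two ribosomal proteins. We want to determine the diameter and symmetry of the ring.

We will use the existing preparation and proceed to imaging.

Adding lysozyme only to intact cells can cause trouble when poorly accessible peptidoglycan survives. Wall fragments are thought to hold OmpA-like proteins in large particles that pellet and band with the target. The warning sign is a fraction dominated by proteins that share a peptidoglycan-binding domain, and the remedy is to digest the pellet after detergent lysis. Our fraction contains no such proteins, and the expected subunits already dominate. Further digestion would offer little and would expose the complex to needless warming and handling.

1. We will collect micrographs of the peak fraction and classify particles without imposing symmetry.
2. We will set aside GroEL and ribosome classes, then measure diameter and rotational symmetry from top views.
3. We will check that the rings disappear in a subunit deletion mutant, if one can be made.
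4. We will compare detergents before interpreting any paired rings, and report that loosely bound inner-membrane partners may be missing.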